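Can a test be too clean? Tissue engineers who try blood vessel cells in gel alone find that dense gel supports hardly any networks. Around a brain organoid, that same gel succeeds, breaking down and depositing the cells on tissue where they join up. Removing the context can remove the very thing that a process depends on.

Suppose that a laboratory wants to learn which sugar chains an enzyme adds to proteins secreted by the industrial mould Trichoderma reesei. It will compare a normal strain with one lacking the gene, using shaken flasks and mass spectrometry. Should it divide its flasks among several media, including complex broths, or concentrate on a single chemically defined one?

The defined medium resembles the gel without its organoid: easy to interpret, but possibly missing what sets events going. If the normal mould never uses the enzyme there, both strains will look alike, and a working gene may be written off.

This is only a suspicion for Trichoderma, but it happens in Aspergillus fumigatus. Sugar chains that depend on its Och1 enzyme show up in Sabouraud, a broth of glucose and digested protein, and not in minimal medium, where the gene is probably too quiet.

The laboratory should therefore try several media, including those two. Broth can bring sugar chains of its own, so each medium should come from one batch and also be analysed uninoculated. A third strain, with the gene permanently switched on, completes the design. If it alone makes extra chains, the enzyme works, and the search for an inducing medium should continue.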